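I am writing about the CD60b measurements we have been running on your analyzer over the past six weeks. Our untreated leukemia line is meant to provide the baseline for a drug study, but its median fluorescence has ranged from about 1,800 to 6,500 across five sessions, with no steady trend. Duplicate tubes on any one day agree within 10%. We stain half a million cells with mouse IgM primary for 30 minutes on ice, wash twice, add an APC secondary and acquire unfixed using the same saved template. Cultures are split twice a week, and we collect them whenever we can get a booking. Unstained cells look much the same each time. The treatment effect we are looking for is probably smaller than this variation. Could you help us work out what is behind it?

The likeliest cause is the state of the cultures at harvest. CD60b expression can vary with density and growth phase, and your bookings catch the cells at different times after splitting. Your close duplicates point to something that changes between days, so start by plotting the five medians against time since the last split.

For future runs, seed a flask at a fixed density, such as 300,000 cells per mL, exactly 48 hours before each booking. Keep to one serum lot and a narrow passage range, and record density and viability at harvest.

Staining is the next suspect. IgM tolerates freezing and thawing poorly, and a subsaturating dose magnifies small differences in preparation. Titrate both antibodies, use single lots and dilute them fresh. Keep buffers cold and near pH 7.2, since the acetyl group is sensitive to alkali, and acquire at a consistent interval after staining. Add a viability dye and a singlet gate, because dead cells and IgM-induced clumps can inflate the signal.

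Instrument drift is less likely, but a saved template and steady unstained cells don't exclude it, as cells have little autofluorescence in the APC channel. We should check the red laser QC records for your five dates and run fluorescent reference beads at each session.

The quickest test is to seed flasks one, two, three and four days before a single booking and stain them together with one master mix. If they reproduce the spread, culture timing is your answer. If they agree, stain aliquots of one frozen cell batch on several days. Variable aliquots with steady beads implicate staining or handling, while shifting beads implicate the analyzer.

For the drug study, express each result relative to a vehicle control from the same session, across at least three or four independent experiments. If the drug slows growth, include a density-matched control too, since reduced crowding alone could look like a treatment effect.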